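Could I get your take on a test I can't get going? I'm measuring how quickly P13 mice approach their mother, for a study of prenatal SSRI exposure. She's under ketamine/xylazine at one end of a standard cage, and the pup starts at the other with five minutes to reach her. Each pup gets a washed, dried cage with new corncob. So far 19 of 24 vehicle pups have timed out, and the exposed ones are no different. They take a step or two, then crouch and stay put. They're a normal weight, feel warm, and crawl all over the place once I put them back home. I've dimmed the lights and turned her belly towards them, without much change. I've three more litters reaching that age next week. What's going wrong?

My best bet is the clean cage. At P13, being alone on unfamiliar bedding with no nest odour can make pups crouch and stay still, even with their mother there. Their crawling at home suggests that they're perfectly able to move.

Mix 30 cc of soiled bedding from that litter's own cage with 100 cc of clean corncob, and spread it evenly so that the dam remains the directional cue. Between pups, wash and dry the cage and lay a new portion of the same mix, so nobody follows a trail. Hold off changing the home cages for three or four days beforehand, the same for each litter, and reserve enough for every pup.

The next suspect is distance, since pups with barely open eyes rely on smell and warmth. You could start them 10 to 15 cm from her, facing the same way each time. Keep her on a low heat pad too, as ketamine/xylazine cools her quickly, and keep the floor comfortably warm, since coarse, cool corncob is uninviting.

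The ratio is only a starting point, so pilot it next week, ideally on a vehicle litter, testing half on the mix and half on clean, at your current distance. If the mix gets most of them there, fix that protocol for the other two. If they still freeze, try more soiled bedding. If they move but arrive late, shorten the distance or allow longer, then fall back on a homing test with nest material as the target.

Record immobility and time to start moving as well as arrival, since an SSRI effect on fear could look like one on attachment. Retain timeouts as censored values, and account for litter. The existing data can't rule out an SSRI effect.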